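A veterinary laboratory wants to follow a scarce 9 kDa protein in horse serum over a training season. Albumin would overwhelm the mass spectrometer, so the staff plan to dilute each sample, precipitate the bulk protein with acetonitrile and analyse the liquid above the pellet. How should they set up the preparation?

Start with water: combine 10 µL serum, 70 µL water and 120 µL acetonitrile, wait one hour at 20 °C, and centrifuge.

Measured amount equals original amount times recovery, so precipitated target looks like a low serum level. In human serum diluted twentyfold, this recipe removes most abundant protein and mostly spares small markers, whereas habitual PBS loses them too. In horses, that is a risk to check.

Spike intact target before precipitation and calculate recovery = (spiked result − unspiked result) / amount added. Measure albumin removal too, and adopt another diluent only if it matches water on both, side by side.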